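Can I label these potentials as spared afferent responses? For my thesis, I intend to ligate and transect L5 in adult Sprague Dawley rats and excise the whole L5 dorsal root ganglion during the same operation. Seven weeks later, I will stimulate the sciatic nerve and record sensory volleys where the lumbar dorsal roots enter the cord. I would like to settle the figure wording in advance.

Yes, you can. That label becomes unsafe when L5 is tied and cut with its ganglion left in place. The surviving neurons then send axons around the ligature, restoring sciatic conduction by two weeks, and you would have to confirm disconnection or re-cut before recording.

Your operation removes the entire ganglion, so no L5 sensory neurons remain to regenerate, however long you wait. Sensory volleys at seven weeks must travel in afferents from the other segments. Record as planned and call them spared afferent responses.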